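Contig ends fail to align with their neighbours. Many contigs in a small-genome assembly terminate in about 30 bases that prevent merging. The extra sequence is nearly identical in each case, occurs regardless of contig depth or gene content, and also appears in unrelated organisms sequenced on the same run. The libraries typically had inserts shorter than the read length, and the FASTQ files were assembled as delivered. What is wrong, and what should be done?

This is almost certainly adapter read-through. When an insert is shorter than the read, sequencing continues into the adapter, and the assembler builds that sequence onto contig ends, where it blocks the true overlap. Finding the same sequence in unrelated organisms fits, since the libraries share adapters.

To confirm it, compare a few of the tails, in both orientations, with the adapters for your library kit. FastQC should also show adapter content rising towards the 3' ends of the raw reads.

The fix is to trim the reads and reassemble, because clipping the contigs leaves behind any breaks or false joins the adapters caused.

- Run fastp on both read files together with `--detect_adapter_for_pe` and a minimum length of about 40 to 50 bases. It uses the overlap between mates to catch even very short adapter remnants. Supply the kit's adapter sequences if you know them.
- Alternatively, use BBDuk with `ref=adapters ktrim=r k=23 mink=11 hdist=1 tpe tbo`. Its bundled adapter list is handy when the kit is unknown.
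- Keep quality trimming light, and enable poly-G trimming for NextSeq or NovaSeq data, where reads can run past the adapter into false G calls.
- Repeat FastQC, then check the remaining depth and read lengths. Aim for at least 30 to 50x, and keep the largest assembly k-mer comfortably below the typical trimmed length.

Search the new assembly for the original tail. It should be gone, and the contig count should fall. If it persists, screen it against UniVec and ask the facility about additional primers or linkers, then remove it explicitly with Cutadapt. If the ends are clean but the assembly remains fragmented, the short inserts probably cannot span the repeats, and you will need a longer-insert library or long reads.

Trim the other libraries from that run too, and screen the final assemblies with NCBI's FCS-adaptor, since residual adapters can hold up a submission.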